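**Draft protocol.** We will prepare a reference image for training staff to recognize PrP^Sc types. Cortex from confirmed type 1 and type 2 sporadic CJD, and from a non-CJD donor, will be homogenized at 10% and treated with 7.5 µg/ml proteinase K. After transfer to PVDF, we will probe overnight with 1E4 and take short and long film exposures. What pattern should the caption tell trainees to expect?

**Comments.** The image will teach people to recognize a substance by a single landmark. Where related forms share that landmark, they all get taken for the best-known one. In drug analysis, an unfamiliar crystal can be declared amorphous because one of its Raman bands coincides with that of the melt.

Your landmark for type 2 is the unglycosylated 19 kDa band, and it could appear in all three lanes. With 1E4 at 5–10 µg/ml enzyme, type 1 can show it in place of the textbook 21 kDa, and non-CJD brain can show it faintly on overexposed film. Few brains have been examined, and the explanation, an antibody preference for a short and easily destroyed fragment, is tentative. Trainees could learn to see type 2 where there is none.

An underdigested 1E4 blot can read about 2 kDa too low and establishes no type, so revise the draft before writing the caption.

1. Digest all three tissues at 0, 5, 10, 25, 50 and 100 µg/ml for one hour at 37 °C.
2. Probe matching blots with 1E4 and 3F4.
3. Photograph a dose giving 21 kDa for type 1, 19 kDa for type 2 and a blank non-CJD lane, normally 50 µg/ml or more.
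4. State in the caption that type is read from the band persisting above 25 µg/ml.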